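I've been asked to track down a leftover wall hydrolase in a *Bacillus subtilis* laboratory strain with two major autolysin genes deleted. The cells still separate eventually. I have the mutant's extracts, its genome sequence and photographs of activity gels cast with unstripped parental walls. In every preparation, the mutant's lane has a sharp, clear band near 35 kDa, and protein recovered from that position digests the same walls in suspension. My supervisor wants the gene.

The usual first move is to cut out that region and send it for mass spectrometry. Is there any reason to change the substrate beforehand? I would do so if the mutant separated its cells but gave an empty lane. Normal walls can stay intact in a gel despite limited cutting, and autoclaved cells of a less cross-linked derivative may then expose a hidden enzyme.

Here, though, the enzyme already clears parental walls reproducibly, and digestion in suspension backs that up. The substrate is plainly sensitive enough for the protein I have been asked to find. I'll keep it.

I'll run the extract on an ordinary gel beside an activity gel, excise the matching region near 35 kDa, and list the hydrolases detected. Several may share that position, so abundance won't settle the matter. I'll delete each candidate in the double mutant, see which deletion removes the band, and check that complementation restores it. Finally, I'll purify that gene's product and confirm that it digests our strain's walls in solution.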